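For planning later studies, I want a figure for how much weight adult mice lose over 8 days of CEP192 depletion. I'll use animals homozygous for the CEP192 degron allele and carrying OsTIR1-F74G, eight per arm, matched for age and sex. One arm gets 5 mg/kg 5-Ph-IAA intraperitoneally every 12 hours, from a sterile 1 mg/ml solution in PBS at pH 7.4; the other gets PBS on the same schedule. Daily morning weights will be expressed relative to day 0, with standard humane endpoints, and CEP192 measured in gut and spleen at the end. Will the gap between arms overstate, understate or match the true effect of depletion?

I'll follow the lost grams from injection to balance. Each 25 g mouse receives 125 µl twice daily, which is absorbed and excreted, and the controls get the same fluid and handling. Only one arm gets the compound, though, so could that itself cost weight? It would need to remove roughly a gram to distort a loss of several grams appreciably. That is unlikely: the F74G receptor allows doses far below the hundreds of mg/kg that make ordinary auxin troublesome, and this solution is neutral and solvent-free.

The inducer then clears, so CEP192 could return between doses. However, degradation is fast and a large protein must be remade, so I expect dividing cells to remain substantially depleted. Taking the final tissues just before a dose is due would show this. As gut renewal falters, tissue, water and gut contents are lost, all of which belong to the real effect.

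Finally, weights could leave the dataset if the worst-affected mice reach a humane endpoint. That matters only if removals occur and I average the survivors alone, so I would report any removal days and weights.

I expect the gap to match the true effect of depletion reasonably well, making it a suitable planning figure for this regimen.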